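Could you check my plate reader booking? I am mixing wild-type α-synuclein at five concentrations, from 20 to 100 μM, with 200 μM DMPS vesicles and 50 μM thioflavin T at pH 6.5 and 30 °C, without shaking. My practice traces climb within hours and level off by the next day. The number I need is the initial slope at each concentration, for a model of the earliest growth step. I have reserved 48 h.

Your booking is enough. Runs of 400–600 h become necessary when variants are ranked by how far they eventually aggregate on DMPS, because slow ones such as G51D can look inactive for over a week and then far outshine wild type. You are measuring initial slopes of wild type, and nothing that happens weeks later can alter those.

Set up at least three wells per concentration in a sealed nonbinding plate, with blanks containing vesicles and dye. Warm everything to 30 °C first, since temperature drift distorts early readings. Add the vesicles last, note the delay before the first measurement and read every few minutes at one fixed gain that keeps your brightest practice sample on scale.

Subtract the blank and fit a straight line to the early linear part of each trace, choosing the window by the same rule throughout. Check the residuals for curvature. Plot the slopes against protein concentration, in fluorescence units per hour unless you have calibrated the signal, and repeat with a fresh protein preparation.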